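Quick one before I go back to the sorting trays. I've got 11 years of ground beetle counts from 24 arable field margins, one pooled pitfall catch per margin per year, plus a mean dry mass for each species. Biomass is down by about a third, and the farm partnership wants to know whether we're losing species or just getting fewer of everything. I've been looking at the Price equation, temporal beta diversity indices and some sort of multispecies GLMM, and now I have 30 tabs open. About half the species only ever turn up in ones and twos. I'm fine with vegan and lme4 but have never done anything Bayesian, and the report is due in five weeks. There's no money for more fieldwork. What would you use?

I'd use a multispecies GLMM, backed by rarefaction. Both fit your skills and deadline. Raw Price partitions and beta diversity indices treat missed species as lost, which would mislead with so many ones and twos.

- First, plot total catch and mean mass per beetle by year, to separate fewer beetles from a shift towards smaller species.
- Fit count ~ year * log_mass + (1 + year | species) + (1 | margin) + (1 | species:margin) + (1 | year_factor), with predictors scaled and zeros included. Use glmmTMB with family nbinom2, which has lme4 syntax. Keep the rare species, and offset by log trap days if effort varied.
- Use vegan's rarefy to standardise richness to a common catch size, then model its trend with margin and year as random effects. If catches are small, pool margins within years.

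Mostly negative species slopes with steady rarefied richness would suggest fewer of everything. Falling rarefied richness means diversity is dropping beyond what smaller catches explain, and the slopes show which species are suffering. If the model won't converge, drop the slope and intercept correlation first, then fall back on separate trends for the commoner species.

If you also want a Price partition and effort was constant, randomly halve each catch's individuals. Partition half against half as a zero-year noise baseline, which keeps real decline out, then compare those same halves between years and see which components grow with the gap. Clumped pitfall catches may make this understate noise, so check against any separately counted traps.

For the partnership, plot each species' change in biomass, since a few large carabids may explain most of the drop, and describe missing rarities as "not recently caught".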